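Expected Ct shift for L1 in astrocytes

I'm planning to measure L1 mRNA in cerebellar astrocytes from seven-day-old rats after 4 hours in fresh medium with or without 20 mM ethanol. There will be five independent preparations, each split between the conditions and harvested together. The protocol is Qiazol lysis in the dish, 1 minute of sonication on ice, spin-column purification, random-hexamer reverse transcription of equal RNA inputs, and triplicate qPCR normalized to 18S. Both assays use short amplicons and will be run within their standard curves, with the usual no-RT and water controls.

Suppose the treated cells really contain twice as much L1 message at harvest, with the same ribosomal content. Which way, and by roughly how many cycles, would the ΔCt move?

Twice the template reaches threshold one doubling earlier, provided that handling preserves the ratio between samples.

Fresh medium can itself alter astrocyte gene expression, but both conditions receive it, and the twofold difference is specified at harvest. Ethanol at 20 mM, roughly 0.1%, leaves with the medium, and any trace is trivial beside the alcohol used in column purification. Qiazol inactivates RNases on contact, so the ratio is fixed at lysis.

Sonication deserves a closer look because it can shear RNA as well as DNA. To erase the shift, it would have to destroy about half the L1 target sites, relative to 18S, selectively in treated samples. One minute on ice, applied equally, is very unlikely to do that. Fragments should generally remain long enough to bind the column and span short amplicons, and random hexamers copy both RNAs without needing an intact poly(A) tail. Sheared genomic DNA could compress the difference if L1 message is scarce, but a no-RT signal five or more cycles later would contribute only about 3% or less.

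With ΔCt defined as Ct(L1) minus Ct(18S), ethanol treatment should lower it by about one cycle. L1 crosses earlier while 18S stays put, giving a ΔΔCt near −1, or about −1.1 at 90% efficiency.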